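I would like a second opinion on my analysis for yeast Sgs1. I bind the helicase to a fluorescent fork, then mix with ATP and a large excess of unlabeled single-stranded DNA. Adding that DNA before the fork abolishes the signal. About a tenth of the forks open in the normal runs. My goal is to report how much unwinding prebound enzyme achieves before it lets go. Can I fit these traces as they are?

Yes, go ahead. Starting with ATP can understate a plateau in multiple-turnover assays, where enzyme rebinds freely and preincubating it with ATP is worth comparing. Your excess single-stranded DNA makes this a single-turnover measurement, and your question requires the enzyme to be loaded beforehand. Keep that order.

Normalize to fully separated strands, fit the time course with a lag if needed, and report the rate and amplitude along with the fork and trap concentration. Your control shows that the trap works, and a small yield from one binding event is reasonable.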